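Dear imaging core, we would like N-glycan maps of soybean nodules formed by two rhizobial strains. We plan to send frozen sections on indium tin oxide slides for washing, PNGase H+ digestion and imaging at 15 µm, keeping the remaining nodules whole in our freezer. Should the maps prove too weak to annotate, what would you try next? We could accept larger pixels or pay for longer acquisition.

Both of your options collect more of whatever has been released, so they depend on the release having worked. Your preparation exposes proteins to liquids and drying before anything has bound them into the tissue. In that state a target may be washed off the slide or left inaccessible to the enzyme, and more sensitive detection repairs neither problem. You could give up cell-level resolution, still see nothing, and conclude that neither kind of nodule has much to map.

With soybean nodules, fresh-frozen sections can give no N-glycans whatever. Those explanations are probable rather than established, and other facilities report mixed outcomes, so we would check on your material.

Our next step, and preferably our first, would be paraffin sections of your reserved nodules. Please fix them whole in 10% formalin for 24 hours and rinse in cold running water for 30 minutes. We will embed them, mount both groups together at 7 µm, dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. We then dry the slides immediately, omitting the water exchange, because PNGase H+ needs a low pH. Send one frozen section for comparison, and we will confirm glycan signal in a pilot before running the rest.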